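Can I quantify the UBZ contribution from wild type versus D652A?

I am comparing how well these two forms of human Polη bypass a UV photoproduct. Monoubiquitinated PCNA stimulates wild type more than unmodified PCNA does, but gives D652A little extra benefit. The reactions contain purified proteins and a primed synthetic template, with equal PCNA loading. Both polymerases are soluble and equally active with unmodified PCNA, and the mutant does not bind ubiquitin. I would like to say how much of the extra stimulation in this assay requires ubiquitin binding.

The standard approach is to compare wild type with the point mutant, and its weakness is that a mutation can do more than abolish binding. In cells, Polη UBZ point mutants can accumulate poorly on chromatin and restore UV survival less well than a nuclear-targeted truncation without the domain. Rescue experiments therefore need that truncation, chromatin fractionation and tests of redundancy with the PCNA-binding boxes.

Your reactions, however, use purified components. There is no chromatin to accumulate on, and you supply the enzyme directly to its substrate. Equal activity with unmodified PCNA also shows that the mutant is a working polymerase. Go ahead with your comparison.

Measure initial bypass rates at matched enzyme concentrations. For each polymerase, divide the rate with ubiquitinated PCNA by the rate with unmodified PCNA, and call that ratio S. The fraction of extra stimulation lost is (S for wild type − S for D652A)/(S for wild type − 1). Repeat with independent protein preparations to get an uncertainty, and state the conclusion for this reconstituted reaction.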